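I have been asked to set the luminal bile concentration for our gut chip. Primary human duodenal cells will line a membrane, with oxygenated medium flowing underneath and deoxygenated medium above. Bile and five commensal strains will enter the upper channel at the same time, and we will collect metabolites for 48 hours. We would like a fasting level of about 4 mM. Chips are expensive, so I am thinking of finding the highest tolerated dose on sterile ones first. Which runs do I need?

Sterile chips could send me the wrong way. In static duodenal co-cultures with little apical oxygen, 4 mM bile alone kills most cells within a day and commensals alone break the barrier, yet monolayers given both stay intact. My own guess is that the bacteria relieve the stress of meeting bile while short of oxygen, and that bile holds their growth down. Flow and our different strains might change the outcome, so I need to see the complete mixture on our device.

That means twelve chips in one run at our working oxygen level: three with neither addition, three with 4 mM bile, three with bacteria and three with both. I will read Lucifer Yellow permeability and live/dead staining at 24 hours, and on a matching set at 48, since a dead layer can still look whole.

If chips with both match chips with neither, I will keep 4 mM, however badly the other two groups do. Otherwise I will try 0, 2, 4 and 8 mM with bacteria present and take the passing dose closest to 4.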